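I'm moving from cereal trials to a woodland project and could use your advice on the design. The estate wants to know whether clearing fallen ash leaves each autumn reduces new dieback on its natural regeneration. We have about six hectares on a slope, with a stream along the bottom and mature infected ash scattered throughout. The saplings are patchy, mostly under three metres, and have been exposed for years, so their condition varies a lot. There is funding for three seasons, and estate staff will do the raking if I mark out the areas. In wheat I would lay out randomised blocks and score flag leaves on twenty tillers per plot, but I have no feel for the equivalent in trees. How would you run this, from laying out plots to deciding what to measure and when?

Keep your randomised blocks, with tagged saplings replacing tillers and new shoot lesions as the main response. The big difference is that spores blow in from surrounding litter, so plots must be large.

1. Map the regeneration and aim for six to eight pairs of plots, each about 30 by 30 metres, matched for slope position, canopy and nearby mature ash. Randomise raking within pairs.

2. Tag 15 to 20 saplings in each central 10 by 10 metres, choosing ones with live branch shoots left to infect. Before raking, record height, percentage dieback and collar lesions, and paint-mark existing damage.

3. Rake after leaf fall and check again in spring. Staff must remove the leaf stalks, because the fungus fruits on them, and dump them well away from the plots.

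4. In July, count stalks bearing fruiting bodies in about five quadrats per plot to confirm that raking worked.

5. In late August, tag four current shoots on ordinary branches per sapling, count their leaves and score leaf necrosis. Very vigorous shoots with more than about 20 leaves, usually collar sprouts, can stay healthy on badly damaged saplings and so understate disease. The cutoff is rough, so record any you tag separately and check whether including them changes the result. The following June, record new lesions on the tagged shoots, crown dieback, survival and browsing.

Analyse the proportion of shoots newly diseased, with plots as the replicates and starting condition as a covariate. Autumn raking affects the next summer's infection, which shows as dieback the spring after, so three seasons will probably give you two full responses. If fruiting falls but disease doesn't, incoming spores are the likely reason, and raking at that scale is unlikely to pay.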